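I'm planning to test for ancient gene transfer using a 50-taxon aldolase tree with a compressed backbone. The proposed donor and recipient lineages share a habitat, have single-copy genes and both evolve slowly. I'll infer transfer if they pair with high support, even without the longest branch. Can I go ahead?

Both partners have a background trait that bears on your criterion, and such traits can satisfy a test by themselves. Breeders choosing the least stunted Arabidopsis after fungal infection can end up with heavily colonised plants, probably because they are really choosing fast developers.

Your test might similarly select for slow evolution and call it transfer. The least diverged proteins can pair, with excellent support, through ancestral resemblance once their quicker relatives have been drawn away. Removing one branch needn't stop that.

First order the taxa by two measures that don't use your topology: private substitutions at conserved columns, and attraction of 100 random sequences added individually under parsimony. Strip out anything attracting at least 5%, and repeat for around four rounds. If your pair is persistently slowest, this tree cannot distinguish transfer from artifact, so look for a shared indel before claiming it.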